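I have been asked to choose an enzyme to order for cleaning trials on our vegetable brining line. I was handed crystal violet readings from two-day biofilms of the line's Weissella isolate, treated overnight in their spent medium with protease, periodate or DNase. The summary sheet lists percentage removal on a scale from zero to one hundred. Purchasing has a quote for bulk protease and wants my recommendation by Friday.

I must first recover any increases that this scale hides, calculating R = (treated − its blank)/(matched buffer control − its blank) from raw absorbances. Protease, like periodate, can push R above one, possibly by loosening cells that stay attached and bind more dye. That mechanism is uncertain, so I will check rises against attached cell counts before ordering. DNase stays on my shortlist, since DNA may hold even this two-day film together and the enzyme can work in salty spent medium. I will recommend whichever leaves less attached biomass.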